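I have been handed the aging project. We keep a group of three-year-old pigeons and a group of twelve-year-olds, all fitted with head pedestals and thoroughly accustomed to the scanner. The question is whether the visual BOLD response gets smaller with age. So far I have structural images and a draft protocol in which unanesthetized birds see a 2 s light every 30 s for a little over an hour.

A quick comparison could report a difference in napping as an effect of age. Pigeons used to restraint shut their eyes, and whichever group does so more should look less responsive. Dropping those trials might gut that group's data.

So I need both groups to care about each light. I will seek approval for a night without water, checking with the vet about the older birds, and give the bottles back after scanning. Every light will come with roughly 0.2 ml at the beak tip, available for 1 s whatever the bird does.

Will swallowing blur the images? It should hardly matter with the pedestal locked and the lower jaw free. Reward activity is a real cost, but I would rather manage it than scan sleepers. I will log the jaw with a piezo sensor, select entopallium voxels from the first run, and compare percent change in later runs.

My conclusion will concern light and water together. Support for this approach is only practical, so I will compare eye closure and drinking between ages before trusting any amplitude difference.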